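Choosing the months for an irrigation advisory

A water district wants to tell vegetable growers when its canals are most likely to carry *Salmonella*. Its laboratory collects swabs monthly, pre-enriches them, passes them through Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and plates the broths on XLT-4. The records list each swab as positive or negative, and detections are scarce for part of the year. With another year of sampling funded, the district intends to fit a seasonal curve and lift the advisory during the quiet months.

Streak every pre-enrichment directly onto XLT-4 before letting a negative into the seasonal model. RV and TT can both miss culturable *Salmonella*, sometimes for months together, so an apparently quiet season may reflect poor recovery. Losses could exceed a tenth of all positives and be concentrated in particular months.

At BSL-2, shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours. Streak this culture on the day you transfer 1 mL into 10 mL TT and 0.1 mL into 10 mL RV. Plate both broths after 20–24 hours. Incubate all plates at 37°C, read them at 24 and 48 hours, and confirm up to three purified colonies by PCR or agglutination. Any confirmed isolate makes the swab positive, while "not detected" requires every route to be negative.

For each month, divide the positives missed by both broths by all positives. Fit the curve with and without them, and base the advisory on the version that includes them. Compare earlier years using broth results only.

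The supporting evidence is narrow, and gains may vary with incubation conditions, so let those monthly fractions show how much it matters locally.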